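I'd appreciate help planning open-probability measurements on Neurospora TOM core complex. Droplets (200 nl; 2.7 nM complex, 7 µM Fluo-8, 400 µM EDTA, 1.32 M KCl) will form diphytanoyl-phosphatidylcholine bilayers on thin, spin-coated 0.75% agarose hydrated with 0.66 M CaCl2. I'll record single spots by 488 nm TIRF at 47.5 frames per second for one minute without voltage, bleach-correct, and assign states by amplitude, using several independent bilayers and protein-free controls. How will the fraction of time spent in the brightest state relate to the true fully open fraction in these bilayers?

Each spot reports calcium passing through a channel and binding dye in the droplet, so the question is whether anything besides gating could move it between amplitude classes. Membrane undulation might, since the evanescent field decays over roughly 100 nm. However, a bilayer resting on agarose should fluctuate by only a few nanometres, changing excitation by a few percent, and those rapid motions average out within a 21 ms frame. Closing one of TOM's two pores removes roughly half the flux, a far larger step.

Local calcium supply could make one spot brighter than another, but 0.66 M CaCl2 provides a large, steady reservoir that will not switch between discrete levels. Setting the levels for each spot after bleach correction handles those differences. Events shorter than a frame or two will be blurred, which mainly limits how well you can measure brief dwell times.

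The fraction of time in the brightest state should therefore closely match the fully open fraction in these bilayers, at your time resolution.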